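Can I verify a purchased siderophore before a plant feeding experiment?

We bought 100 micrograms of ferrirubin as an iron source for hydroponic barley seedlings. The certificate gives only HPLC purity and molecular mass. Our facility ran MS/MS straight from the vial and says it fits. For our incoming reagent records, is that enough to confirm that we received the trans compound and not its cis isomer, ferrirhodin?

Accepted answer: No, either isomer would fit, because their iron complexes produce similar fragments. Have the facility pull the iron from a small sample with 8-hydroxyquinoline and fragment the resulting [M+H]⁺, m/z 958.47. Trans material gives a major peak at 828.399, having lost internal hydroxyornithine (130.074 Da) yet kept all three acyl groups. Cis material chiefly loses one, two and three acyl units of 112.052 Da, and its small 828.410 peak is not evidence for trans. This test has had limited validation, so settle borderline spectra with independent standards.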